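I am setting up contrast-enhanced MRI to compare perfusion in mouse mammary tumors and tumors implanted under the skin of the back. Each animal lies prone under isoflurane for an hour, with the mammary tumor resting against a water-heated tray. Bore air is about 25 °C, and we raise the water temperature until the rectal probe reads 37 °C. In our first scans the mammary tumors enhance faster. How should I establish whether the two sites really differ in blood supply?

First establish that the two tumors are at the same temperature, since local heating changes blood flow. One is pressed against the heater and the other faces cool air, and the rectal probe describes neither.

The tray's contact temperature exceeds core by roughly the animal's net heat deficit (loss minus metabolic production), divided by the product of contact area and conductance per unit area. Cool air and a small footprint both widen the gap. With heating only from below, the underside can sit at a noxious 44–47 °C while the back is around 35 °C.

1. Check fine fiber-optic sensors against a reference, both on the bench and in the scanner. The field can shift some by several degrees.
2. Position a mouse exactly as before and wait for a stable core. Record the interface over the water channels first, then beneath the mammary tumor, mid-trunk and chest. Also record the dorsal tumor, scalp and air. List each value individually.
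3. Treat contact above about 39 °C as a reason to change the setup. Aim for surrounding air near 36 °C, preferably with the mouse on a grid and separate heating for the chamber's base and shell. With little heat escaping, the base no longer needs to be hot.
4. Require rectal, upper and lower surface readings to remain within about half a degree of target.
5. Repeat the perfusion comparison under those conditions.

Report your existing scans with the temperatures from step 2. If you cannot reconstruct that setup, say that skin temperature was unmeasured and may have differed between sites.

The temperatures I quoted rest on limited evidence and vary with tray design, and tissue below the skin may be cooler than the interface. Only your repeat scans can show whether heating contributed to the faster enhancement.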